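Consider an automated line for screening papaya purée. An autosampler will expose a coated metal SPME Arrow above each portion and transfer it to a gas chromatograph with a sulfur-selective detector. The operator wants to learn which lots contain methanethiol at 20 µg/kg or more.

The natural approach is to pass any lot without a peak. However, steel-cored HiSorb probes can miss hundreds of µg/kg of methanethiol in spiked mango purée, which is reason to check other samplers. The default, reaching about 5 µg/kg, is thin-film SPME plus one glass-jacketed PDMS stir bar, held in the headspace at 40 °C for 150 minutes. Because outcomes vary among laboratories, compare this pair with the Arrow in triplicate, using papaya unspiked and with methanethiol alone at 10 and 100 µg/kg. Retain the Arrow only if it recovers the thiol without extra polysulfides.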